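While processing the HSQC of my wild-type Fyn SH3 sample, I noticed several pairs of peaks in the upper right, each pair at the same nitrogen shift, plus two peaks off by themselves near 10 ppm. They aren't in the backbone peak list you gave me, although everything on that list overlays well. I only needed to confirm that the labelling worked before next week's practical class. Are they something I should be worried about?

No, those are normal side-chain signals, which is why they aren't on a backbone list.

The pairs in the upper right come from asparagine and glutamine side-chain amides. Each has two protons on one nitrogen, giving two peaks at the same nitrogen shift. The two near 10 ppm are the indole NH signals from the two tryptophans in Fyn SH3.

With the backbone peaks overlaying well, your labelling has worked and the protein is folded, so you're ready for the class. Save this spectrum as a reference, and consider asking the students to explain those extra peaks themselves.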